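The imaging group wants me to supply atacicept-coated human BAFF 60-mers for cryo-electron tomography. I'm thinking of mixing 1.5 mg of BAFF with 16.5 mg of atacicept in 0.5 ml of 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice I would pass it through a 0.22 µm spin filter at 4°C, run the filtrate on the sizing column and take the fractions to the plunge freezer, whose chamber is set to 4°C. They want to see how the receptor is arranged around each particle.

A quick run along those lines would suggest that hardly any complex had formed, when I had really filtered it out. At these concentrations the mixture precipitates heavily on ice. A cold filter would catch that material just as a cold spin would pellet it, leaving mainly free atacicept for the column.

The precipitate goes back into solution at room temperature, so I need it somewhere I can retrieve it. I'll drop the cold filtration and centrifuge in a plain tube at 4°C. I'll label and keep the supernatant, then dissolve the pellet in the same buffer at room temperature.

Everything afterward stays off ice, since the precipitation recurs with chilling. That means room-temperature running buffer, column and fraction collector. I'll pool the peak that comes off before the free atacicept.

Its position alone won't tell me that the particles are separate, so I'll stain a little beside bare BAFF and look for intact particles of roughly 340 Å rather than 220 Å. Once I see those, I'll carry the pool over in an ordinary rack and have the plunge freezer's chamber set to room temperature.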